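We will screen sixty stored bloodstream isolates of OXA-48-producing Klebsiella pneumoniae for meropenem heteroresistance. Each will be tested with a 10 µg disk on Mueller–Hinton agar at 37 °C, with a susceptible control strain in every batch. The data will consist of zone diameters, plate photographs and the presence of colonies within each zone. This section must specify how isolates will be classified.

In-zone colonies of OXA-48 producers can remain invisible at 20 hours and emerge by 40, so an overnight endpoint would misclassify such isolates as negative.

**Readings.** Susceptibility categories will come only from diameters at the standard time, to which breakpoints are calibrated. Zones that are clear in the 20-hour photograph will be coded undetermined. Those plates and their controls will be reincubated and read at 40 hours in total. Batches with growth inside the control zone will be repeated.

**Screen outcome.** In-zone colonies will be coded presumptively positive, with the time first seen. Zones clear at 40 hours will be coded screen-negative, without implying that heteroresistance is excluded.

**Confirmation.** Late colonies may represent either a resistant subpopulation or regrowth after the isolate has degraded nearby drug, which a clear control does not exclude. We will therefore verify their species and promptly measure minimum inhibitory concentrations alongside the parent. Clearly higher values will count as support for heteroresistance. Isolates with unchanged values will be reported only as showing late growth, pending population analysis profiling.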